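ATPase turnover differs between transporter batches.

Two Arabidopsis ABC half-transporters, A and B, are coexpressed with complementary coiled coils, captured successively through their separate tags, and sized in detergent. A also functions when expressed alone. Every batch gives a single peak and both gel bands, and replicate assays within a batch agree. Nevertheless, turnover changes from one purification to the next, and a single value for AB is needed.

A likely cause is a varying amount of AA. A stable homodimer can persist through tethering and both affinity columns, sometimes rivaling a weak heterodimer in abundance. Neither peak shape nor the presence of two bands excludes it.

To diagnose this, determine the molar A:B ratio, R, for every assayed batch by quantitative mass spectrometry. For a pool containing only AA and AB, the AB fraction is f = 2/(R + 1). A ratio of 3 means that only half is the intended transporter. If all ratios are near 1, look for another cause.

To correct the rates, measure AA turnover in the same detergent, lipid and ATP conditions. Assuming the dimers work independently, k_AB = [k_obs − (1 − f) × k_AA]/f. Propagate the error in f and see whether the batches now agree. Averaging raw rates would retain the bias.

Confirm with a mutation that disrupts only AA. Replacing EGFR's dimerization arm does this for EGFR/HER2 while sparing HER2 binding and phosphorylation, but your transporter needs its own mutation and a fresh composition check.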